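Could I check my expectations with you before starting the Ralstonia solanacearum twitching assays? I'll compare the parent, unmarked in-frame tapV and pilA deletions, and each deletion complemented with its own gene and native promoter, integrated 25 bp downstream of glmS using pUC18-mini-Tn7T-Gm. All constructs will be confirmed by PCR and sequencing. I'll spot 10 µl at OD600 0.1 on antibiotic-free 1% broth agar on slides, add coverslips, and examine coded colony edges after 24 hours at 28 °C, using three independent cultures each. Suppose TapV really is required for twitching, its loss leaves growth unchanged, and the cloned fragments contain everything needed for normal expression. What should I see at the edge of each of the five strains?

Let's start with what the complemented strains carry besides the restored gene, which is a Tn7 insertion and a gentamicin resistance marker. Could those change twitching? The site downstream of glmS is intergenic and generally neutral, the insertion is single-copy, and it stays put without selection, so our cells face no antibiotic on the slide. To fake a rescue, the cassette would have to restore pilus-driven movement to cells missing an essential component. With pilA, it would have to replace the pilin itself. That is not credible, and a small fitness cost would at most narrow the spreading zone.

Next we have the agar and coverslip. The glass provides an interface for twitching, but it also restricts oxygen, and a thin pad can dry out or hold a liquid film in which cells drift or swim. These effects would have to stop the parent moving or spread the pilA mutant to mislead us. In a humid chamber, with the spot absorbed and the edges similarly placed under the glass, neither is likely. The 1% agar is too firm for ordinary swimming through it, and those two strains would reveal either problem directly.

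Finally, could a deletion disturb a neighbouring gene? Unmarked in-frame deletions make that unlikely, and rescue from a separate site tests it. We have already assumed normal growth and expression, so neither should blur the comparison.

We should therefore see the parent with a thin, irregular fringe of rafts and finger-like projections moving out from the colony. The pilA deletion should have a smooth, compact, sharply defined edge without rafts, and the tapV deletion should look much the same, although both will still expand by growth. The complemented tapV strain and the complemented pilA strain should each regain a fringe close to the parent's.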